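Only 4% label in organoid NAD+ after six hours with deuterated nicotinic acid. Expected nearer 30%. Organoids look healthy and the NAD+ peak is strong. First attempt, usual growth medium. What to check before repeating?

My first suspect is unlabeled nicotinamide in the growth medium, but check the masses you integrated too, since that could rescue the existing run.

1. Look up the full medium recipe. Many organoid media contain 10 mM added nicotinamide, and DMEM/F12 alone has about 17 µM, so salvage may dominate NAD+ synthesis. Omit the supplement for about a day beforehand, wash the domes well and label in medium with little or no nicotinamide. Conditioned medium and serum contribute some too.

2. Re-extract every isotopologue from M+0 to M+4. Ring-labeled D4 nicotinic acid loses one deuterium as NAD+ undergoes redox cycling, so much of the product appears at M+3. In positive mode, look at m/z 667.135 as well as 668.141, against unlabeled NAD+ at 664.116. Sum the labeled forms after correcting for natural abundance.

3. Consider whether six hours was enough. Reaching 30% requires an NAD+ half-life of about twelve hours even if all new synthesis uses the tracer. Enrichment that keeps climbing overnight means you simply need longer labeling.

4. Check NAPRT by western or in existing expression data, because organoids can be perfectly healthy without it. Tracer with no labeled NaMN or NAAD fits low NAPRT, although both are hard to detect. Accumulating labeled NAAD points instead to limited NAD synthetase activity or glutamine, so use fresh medium.

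5. Confirm the dilution and run any saved medium for labeled nicotinic acid. If it is low, remake the stock.

For the repeat, compare usual and nicotinamide-free medium with about 20 µM tracer at 6 and 24 hours, in triplicate. Include vehicle-only organoids and a cell line known to use nicotinic acid. Record total NAD+ as well, since withdrawing nicotinamide can shrink the pool and inflate the percentage.

If the control line labels well and the organoids stay low in both media, try labeled nicotinamide. Good incorporation from that would suggest your 4% reflects a real preference for salvage. One exception, unlikely at this dose, is intestinal tissue with little NAD synthetase activity, where BST1 may swap the labeled base of nicotinic acid riboside for nicotinamide, so the tracer drives synthesis without labeling NAD+. If that labeled riboside accumulates, check whether the amounts of unlabeled and total NAD+ rise over vehicle before concluding that the tracer goes unused.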